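Use fossil richness filtering to test model comparisons

When scoring species distribution hindcasts against fossils, it is tempting to drop species-poor sites and expect better discrimination, since non-detection does not prove absence. That expectation is unsafe. In hartebeest hindcasts scored against Holocene African faunas, removing species-poor sites lowers specificity, the true skill statistic (TSS) and AUC, while sensitivity, precision, F2 and Sørensen tend to rise. Relative differences among models trained on different datasets persist as the absolute scores shift.

A workable use of filtering is therefore to test whether your comparisons hold. Fit the models, set suitability thresholds that maximise sensitivity plus specificity on modern data, and project to past time slices. Assign each fossil record to every slice its dates overlap, and score all sites for sensitivity, specificity, TSS, AUC and precision. Keeping the predictions fixed, progressively remove the poorest sites and rescore. A final minimum of five to ten species is a starting value, and each step costs test sites. Compare models within each cutoff and see whether their differences persist.

A likely explanation for the opposing trends is that richer sites, with or without the species, lie disproportionately in predicted-suitable areas. Filtering would then preferentially remove correctly predicted absences and missed presences. Rich assemblages may also span more time or habitats, and so match a single grid cell and time slice less well. Filtering works as a robustness check under either explanation. Report prevalence at each cutoff too, because higher prevalence alone can lift precision, F2 and Sørensen without any improvement in the model.

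To anticipate how specificity will move in another system, take the sites lacking the species and compare the shares of poor and rich ones predicted suitable. If rich sites have the higher share, expect specificity to fall; otherwise expect it to hold or improve.

The pattern is established for one widespread antelope, using one fossil compilation covering about 8,000 years and one climate simulation on a 1.8° grid. Other species, regions, older records, finer grids and filtering by specimen count or within regions are untested, so assume that a decline is possible there without counting on it. The stability of comparisons applies to training datasets, and whether algorithm rankings are equally stable is unknown.

By default, report the unfiltered scores alongside those at successive richness cutoffs, and use the series to judge whether your model comparisons hold, without expecting better discrimination.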